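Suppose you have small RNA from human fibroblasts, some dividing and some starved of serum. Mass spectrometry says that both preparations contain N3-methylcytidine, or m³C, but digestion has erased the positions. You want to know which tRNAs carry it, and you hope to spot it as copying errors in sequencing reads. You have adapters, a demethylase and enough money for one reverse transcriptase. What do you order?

Order ProtoScript II. Many of you will have picked HIV-1 RT because it is error-prone, or RT-1306 because it was evolved for m¹A. Neither credential tells you what happens at m³C. Although ProtoScript II descends from M-MuLV, it reads through this base and miscopies it readily. Expect fewer stops than with HIV-1 RT, and slightly more mutations than with either alternative.

That ranking has narrow support and could shift with sequence context or more magnesium for the HIV enzymes. So spike in synthetic m³C RNA, and score your conditions as mutated read-through reads over all reads reaching the site, stops included.

After ligating the 3′ adapter, demethylate two-thirds with AlkB D135S for two hours at 25 °C, keeping the rest as untreated replicates. Now write this down: supplied buffer, 1 mM dNTPs, 10 mM DTT, one hour at 42 °C. For tRNA, add 16 hours at 35 °C, though that extension's benefit is unproven. Ligate the second adapter to the cDNA and sequence. Your initial candidates are cytidines with at least 20 reads and 20% mismatches, where AlkB removes at least half the signal.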